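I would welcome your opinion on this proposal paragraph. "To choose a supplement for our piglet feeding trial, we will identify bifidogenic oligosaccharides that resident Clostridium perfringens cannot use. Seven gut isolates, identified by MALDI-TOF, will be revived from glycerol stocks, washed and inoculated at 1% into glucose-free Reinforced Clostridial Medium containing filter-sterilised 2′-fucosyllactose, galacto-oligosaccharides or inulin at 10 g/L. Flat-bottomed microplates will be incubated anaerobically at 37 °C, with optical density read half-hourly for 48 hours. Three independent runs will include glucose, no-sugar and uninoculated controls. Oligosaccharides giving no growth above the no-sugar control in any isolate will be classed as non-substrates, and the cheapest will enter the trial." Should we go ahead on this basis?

Carryover from the stocks should be negligible after washing and a hundredfold dilution, and filter sterilisation avoids heat hydrolysis of the oligosaccharides. C. perfringens can grow and then lyse well within 48 hours, but half-hourly readings should capture the peak.

The larger question is how much growth the medium supports by itself. Standard Reinforced Clostridial Medium without glucose still contains over 20 g/L of peptone and extracts, plus about 1 g/L of starch, which this organism can use. Your no-sugar wells may therefore become quite turbid within hours. Glucose will probably raise the yield further, but that only validates detection of a rapidly fermented sugar. An oligosaccharide requiring slow cleavage might be consumed mostly after growth has levelled off, with any extra turbidity hidden by settling, gas and lysis. You could then class it as a non-substrate even though the organism can use it.

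Impurities push the other way. Commercial galacto-oligosaccharides often contain substantial lactose and glucose, while inulin can contain fructose and sucrose. Even 5% contamination supplies 0.5 g/L of sugar, enough for very roughly a tenth or two of an optical density unit. Because extra growth in any one isolate disqualifies a product, you could reject a suitable oligosaccharide over sugars that the piglet would largely absorb upstream. None of your controls distinguishes this from true utilisation.

I would go ahead with two changes. Use a starch-free, leaner base in which each isolate grows only modestly without sugar but strongly with glucose. Then compare starting and spent medium by chromatography, and base the non-substrate classification on the oligosaccharide itself remaining intact, which addresses both hidden consumption and growth on contaminants. I am fairly confident that turbidity alone risks selecting the wrong supplement, although the size of that risk depends on your isolates and product purity.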